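With noisy Nanopore reads from an insect genome, wtdbg2 runs using ordinary and homopolymer-compressed k-mers can recover different BUSCO genes and break in different places. Keeping only the best run can therefore sacrifice completeness and contiguity, because a merge can beat both inputs.

The two seed types may detect different read overlaps. Alternatively, consensus errors may decide which genes BUSCO detects in unpolished drafts, while any parameter change might move the breaks. Either way, similar totals can hide different gene sets, and a weaker assembly can hold sequence or joins that a better one lacks.

The effect is known from one aphid, Myzus persicae clone O, with R9.4 reads at about 70× coverage, and the gain in other genomes isn't established. It shouldn't be assumed for more accurate reads or lower coverage. With similar noisy reads, run both seed types by default, at the cost of a second assembly. Try another assembler too, since an unmerged Flye assembly can be the best choice.

1. Run wtdbg2 with `-x ont -p 0 -k 17 -L 15000` and with `-x ont -p 19 -k 0 -L 15000`. The setting `-L 15000` discards reads under 15 kb, so lower it if too little coverage would remain.

2. Compare BUSCO gene identifiers. Align the assemblies to see whether genes found only in the weaker run are really absent from the better one, and whether the weaker run spans its breaks.

3. If the runs are complementary, merge them to improve completeness and contiguity. Use quickmerge with the more complete assembly as the query. The settings `-l 1837291 -ml 10000` work for this aphid. For other genomes, first try `-l` near the other assembly's N50.

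4. Polish the merge and the best single assembly identically, then compare them. One workable recipe is three long-read Racon rounds and three short-read Pilon rounds, followed by Purge Haplotigs with cutoffs suited to your coverage.

5. Check duplication with BUSCO and short-read k-mers. Confirm new joins with long reads or Hi-C, because false joins also raise N50.

Keeping a single assembly is right when the other run adds no sequence or joins, when it beats the merge directly, or when the region you need already lies in complete, validated contigs. Keep the merge if its gain survives polishing, duplication stays low and the new joins are supported. Otherwise, proceed with the best single assembly.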